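A shortlist of splicing variants with few branchpoint changes seems to say that these sites, which are needed to remove introns, seldom cause disease. In fact, prediction programs can score harmful branchpoint changes very low, for reasons still unknown, so they never reach the list.

Resistance-gene surveys can mislead in a similar way. A bacterium may carry an intact gene nearly identical to the reference, yet miss the software's required alignment score and be recorded as lacking it. Both thresholds place their errors on a specific class of true cases.

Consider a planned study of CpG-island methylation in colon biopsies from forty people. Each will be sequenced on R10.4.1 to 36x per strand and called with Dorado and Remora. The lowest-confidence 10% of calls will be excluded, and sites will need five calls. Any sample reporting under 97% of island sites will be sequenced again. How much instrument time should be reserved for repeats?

The schedule rests on the pass rate of a fixed cutoff, and cases that fail because of their own properties tend to fail on a second attempt. Here, certain island sites are the counterparts of the branchpoints and variant genes, probably because the caller is unsure of them in almost every read. Random thinning would predict hardly any repeats. In practice every sample might miss the target, and further sequencing might recover little.

Confidence filtering can drop about 10% of island sites below five calls even at 36x, apparently favouring unmethylated ones. The estimate has a narrow basis, so measure it before booking repeats. In a pilot, fix the threshold genome-wide and split missing island sites into those that never had five calls and those that fell below five through filtering. Reserve sequencing time for the first group. For the second, try another caller or a looser threshold, checked against bisulfite data, or reset the 97% target using the island dropout you counted.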